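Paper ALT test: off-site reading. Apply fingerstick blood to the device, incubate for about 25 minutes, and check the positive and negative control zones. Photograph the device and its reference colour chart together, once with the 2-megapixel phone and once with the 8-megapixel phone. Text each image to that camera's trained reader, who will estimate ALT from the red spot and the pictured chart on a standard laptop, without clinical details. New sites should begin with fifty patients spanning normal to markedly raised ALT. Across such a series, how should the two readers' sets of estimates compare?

The two sets should agree closely, since both readers are judging the same spot. The phones do differ in resolution and colour rendering, and texting may compress the images. However, reading a spot's colour takes few pixels, so 2 megapixels is ample. The chart is also in the same photograph, so any shift in exposure, white balance or laptop display affects spot and reference together and largely cancels. Expect strongly correlated estimates from normal to markedly raised ALT, with little systematic advantage for the 8-megapixel phone. Matching colours by eye will leave some scatter, and most disagreements over category will involve values near a boundary.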